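Staining a whole fish retina is meant to reveal where its ganglion cells are most crowded. However, the eye's jelly can cling over the densest band, leaving the cells beneath too faint to count. This probably makes a continuous band look patchy, even while counts at the edges are normal.

Cell biologists test whether lipid transfer requires contact by separating donor and recipient cells with a porous membrane. They may see nothing, although liquid taken directly from the donors does deliver lipid. Possibly the membrane retains large carriers. In both cases, an obstructed route could be mistaken for a real absence.

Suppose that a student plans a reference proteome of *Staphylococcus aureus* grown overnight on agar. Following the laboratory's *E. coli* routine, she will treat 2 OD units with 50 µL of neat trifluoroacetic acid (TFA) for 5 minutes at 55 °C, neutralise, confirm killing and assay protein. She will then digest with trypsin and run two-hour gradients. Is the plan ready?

Her routine was proved on material with a much thinner covering, and a heavier covering can hide its contents. The staphylococcal wall may stand where the jelly and the membrane stood, although its role is unproven. Her two checks resemble the counts at the retina's edge, since they can pass while the important measurement fails. Proteins that the cells do make would be left out of her reference.

The plan needs changing. In *S. aureus*, this treatment can identify only about a third as many peptides as bead-beating, even with no survivors and an ordinary protein yield. She should heat each pellet in 500 µL of 2% SDS for 10 minutes at 95 °C, then beat with 0.1 mm silica beads for three 45-second cycles at 6.5 m/s. The cleared extract needs SP3 bead cleanup before digestion. Because the loss may vary between strains, TFA remains an option only if it matches bead-beating in peptide identifications from her own culture.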